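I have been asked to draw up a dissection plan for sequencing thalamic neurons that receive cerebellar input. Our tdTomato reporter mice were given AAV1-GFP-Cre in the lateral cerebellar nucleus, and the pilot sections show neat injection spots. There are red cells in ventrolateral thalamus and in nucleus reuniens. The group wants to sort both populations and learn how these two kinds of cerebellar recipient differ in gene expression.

Before sorting, I need to know whose recipients these are. Despite a neat spot, virus can infect parabrachial neurons, probably by following the superior cerebellar peduncle, and they project to reuniens. I'll image the whole ipsilateral parabrachial nucleus, the injection core and ventrolateral thalamus at identical settings. Weak, thalamus-like nuclear GFP suggests transsynaptic transfer, while core-like brightness suggests direct infection. Substantially infected animals go out. This guide is only qualitative, so I'll proceed with ventrolateral thalamus but hold reuniens until retrograde tracing from it confirms cerebellar input.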